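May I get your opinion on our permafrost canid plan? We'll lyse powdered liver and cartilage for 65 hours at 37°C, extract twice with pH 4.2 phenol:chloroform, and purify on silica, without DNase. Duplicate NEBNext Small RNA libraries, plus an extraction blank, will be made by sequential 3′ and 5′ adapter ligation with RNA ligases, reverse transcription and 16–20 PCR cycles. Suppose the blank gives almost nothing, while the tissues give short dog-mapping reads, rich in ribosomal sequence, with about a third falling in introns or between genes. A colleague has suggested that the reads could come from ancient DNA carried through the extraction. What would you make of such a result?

Let's walk a short piece of ancient DNA through the protocol. The long lysis frees it along with the RNA. Acid phenol sends most DNA out of the aqueous phase, but the separation is imperfect for tiny fragments, and silica will bind either nucleic acid. The ligases aren't absolute barriers either, since they can accept single-stranded DNA with suitable ends, and reverse transcriptase can copy it. So your colleague has a real route, and our clean blank can't exclude it because the blank contains no dog DNA.

Now we ask what that route would deliver. Genomic DNA should map overwhelmingly to introns and intergenic regions, roughly 95% or more, with well under 1% being ribosomal. We see abundant ribosomal sequence and only a third in those noncoding regions. Even if every read in that third were DNA, it would bring only a few percent more from exons, leaving most of the library to be explained by RNA. The real DNA share is probably lower, because unspliced transcripts, unannotated RNAs, scattered ribosomal repeats and misplaced short reads also land there.

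We should also ask what 65 warm hours do to the RNA. They may add breaks, and hydrolysis leaves ends that these ligases cannot use without repair. That could reduce yield and shorten the fragments, so we shouldn't read length as a direct measure of age. It would not give DNA a ribosome-rich profile.

We would therefore read this as predominantly surviving canid RNA, with a minor DNA contribution possible. We can strengthen that using the existing data, because these libraries preserve strand: RNA should map strongly in the sense direction, whereas DNA should split about evenly. Reads spanning exon junctions would add further support. DNase- and RNase-treated aliquots would mainly be worthwhile if we wanted to make claims about the intronic and intergenic reads themselves.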